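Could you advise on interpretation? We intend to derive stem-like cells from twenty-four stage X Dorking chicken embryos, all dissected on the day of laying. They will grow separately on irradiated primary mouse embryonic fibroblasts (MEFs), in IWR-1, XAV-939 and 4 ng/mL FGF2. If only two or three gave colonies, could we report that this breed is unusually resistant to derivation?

Deterioration in storage is what reviewers usually raise, and your same-day dissections dispose of it. My concern is that you would be assigning to the animal a result produced jointly with another living material. Wherever cells rely on a partner, a low success rate may describe that pairing and say little about the cells' potential.

Your partner cells are MEFs, and two or three successes from twenty-four is about what chicken embryos give on them in this medium anyway. You would risk labelling Dorkings as difficult, and discouraging further work, without evidence of anything unusual.

The kind of mouse fibroblast matters greatly: on the STO line, most chicken embryos yield colonies. This is unexplained and rests on a single breed, so don't count on perfect success. Use STO, inactivated for two hours with 10 µg/mL mitomycin C, and keep both inhibitors and your present FGF2 dose. Run an ordinary laying breed alongside on the same batch. Only if those embryos do well while the Dorkings fail would a breed effect be worth pursuing. Score initial colonies, because even successful cultures last just several passages.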